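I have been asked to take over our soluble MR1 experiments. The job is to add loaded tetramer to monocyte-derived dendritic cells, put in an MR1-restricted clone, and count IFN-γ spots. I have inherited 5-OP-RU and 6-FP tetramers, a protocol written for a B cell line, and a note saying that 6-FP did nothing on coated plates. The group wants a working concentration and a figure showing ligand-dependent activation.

A 6-FP curve can lie at baseline over most of its range and then climb at the top when dendritic cells are present. The note cannot rule that out, because coating tests direct recognition, while these cells take up the reagent and can reload its cargo. The evidence comes from one clone, so I need to see what ours does.

My first job is therefore a matched titration of both tetramers on dendritic cells, from well under 0.1 pM to the most I might use. I distrust the inherited dose, since cell lines need a few hundred picomolar for a half-maximal response and dendritic cells need about one or less.

I will use both cell types without reagent as background and plot 6-FP against it at every dose. My working concentration must leave that control at background while giving a clear, unsaturated 5-OP-RU signal. This is the decision that matters most.

For the figure, I will fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope, and compare EC50 values by extra sum-of-squares F-test. If 6-FP climbs without leveling off, I will just report where the climb begins.

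What would a climb mean? Trace agonist, extra surface MR1 and innate activation by contaminants are all untested possibilities. I would repeat the coated format, omit dendritic cells, and compare anti-MR1 with isotype across doses. Blocking moves the agonist curve about thirtyfold, which I could miss at saturation.

If I add monomer or free ligand, I must compare per ligand, multiplying tetramer concentration by four and assuming full occupancy.

Finally, I will confirm transfer. MR1-knockout presenting cells should lose the 5-OP-RU response, wild-type MR1 should restore it, and a mutant unable to present it should not. I would still need separate controls before calling 6-FP an agonist.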